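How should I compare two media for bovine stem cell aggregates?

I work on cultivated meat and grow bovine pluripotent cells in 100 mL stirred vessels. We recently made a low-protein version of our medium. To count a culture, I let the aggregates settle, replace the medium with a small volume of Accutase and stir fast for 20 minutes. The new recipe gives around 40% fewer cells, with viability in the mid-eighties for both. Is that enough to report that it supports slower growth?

**Accepted answer:** Not yet, because your count combines growth with survival through dissociation. With human pluripotent aggregates, a different medium can mean losing a third to two thirds of the cells in a stirred harvest. Viability still looks fine, since lysed cells and cells tangled in DNA go uncounted. The evidence is narrow and may not carry over to cattle, so check directly.

1. Grow a vessel you can spare in each recipe.
2. On harvest day, stir fast enough to lift every aggregate and remove 3 mL before anything settles. Write down the volume remaining.
3. Centrifuge that sample, add 1 mL Accutase to the pellet, and hold it at 37°C for 20 minutes. Flick every five minutes, saving trituration for the end. Confirm that this gives single cells with your line.
4. Count three times and divide the mean by three, since you concentrated the sample threefold.
5. Harvest the vessel your usual way. It should become uniformly cloudy. Record strings, surviving clumps or oddly clear liquid.
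6. Calculate efficiency as 100% × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).
7. Compare it with a limit drawn from repeated harvests in your original recipe.

The tube count is what answers your question. If it is also 40% down and efficiencies match, growth really is lower. If the tubes agree and only the vessel yield drops, you are losing cells at harvest. Suspect shear first, because both preparations had the same time in enzyme. Avoid stirring longer to clear clumps, as lysis can be under way while they persist.

You could then try a lower speed, gentle dissociation outside the vessel, or several Pluronic concentrations during culture. None is a proven fix. Stay with the original recipe until recovery, expansion and morphology hold over at least three serial vessel passages using your intended harvest.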